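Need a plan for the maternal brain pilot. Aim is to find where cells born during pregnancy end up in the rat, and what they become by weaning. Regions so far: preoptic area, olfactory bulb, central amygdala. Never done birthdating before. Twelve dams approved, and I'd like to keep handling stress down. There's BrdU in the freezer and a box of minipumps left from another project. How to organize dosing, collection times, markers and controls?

I'd use brief BrdU injection windows and skip the pumps, which require surgery and blur birthdates. Ventricular infusion also labels mainly near the ventricles, so it could leave the central amygdala looking falsely empty. Assign four dams to gestational days 6 to 8 and four to days 14 to 16, all collected at weaning, postpartum day 21. Use two more per window for collection a day after the last injection, showing where cells start. This maps fate, but claiming a pregnancy effect needs age-matched virgins, so request those if possible.

Give 50 mg/kg intraperitoneally once daily, or subcutaneously in the later window (using that route for both keeps them comparable). Dissolve fresh at 10 mg/ml in warm saline. Habituate dams to handling before mating, and standardize litters to eight. BrdU crosses the placenta and can affect pups, so check that your approval covers this and monitor them.

Perfuse with 4% paraformaldehyde and cut 40 µm sections in six series, including the bulbs. Denature in 2 N HCl for 30 minutes at 37 °C, then neutralize in borate. Pair BrdU with NeuN, doublecortin, Olig2, S100β and Iba1, confirming overlap in confocal stacks.

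Expect plenty of bulb neurons, but sparse, mostly glial labeling in preoptic area and amygdala. Include the subventricular zone and dentate gyrus as positive controls, plus uninjected tissue as a negative. Test your freezer stock and staining on one early collection before dosing the rest.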